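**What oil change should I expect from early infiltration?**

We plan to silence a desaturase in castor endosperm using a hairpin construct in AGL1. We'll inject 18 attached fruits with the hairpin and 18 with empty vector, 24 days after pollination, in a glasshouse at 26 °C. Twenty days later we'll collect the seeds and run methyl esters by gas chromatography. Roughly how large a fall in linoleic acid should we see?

**Best answer**

Before estimating an effect, notice that you are wounding an organ early in its development and then relying on it to grow for weeks. Treating early gives a treatment more time to act, but immature tissue may not withstand the delivery, possibly because its cells are still dividing. Then the samples disappear before the effect can be measured.

At 24 days your endosperm is in that vulnerable period. Expect few seeds or none in either group, and so no estimate of linoleic acid. A look after five days could mislead you, since many seeds that will eventually abort are still there. You might also blame the hairpin for killing them, unless you notice the controls dying too.

Castor seeds injected at 20–30 days nearly all abort within 20 days, so move to about 40 days, when oil synthesis is fastest. Existing oil will dilute the change, but you should have seeds to analyse. Use bacteria at an optical density of 0.2, make a second hole to release pressure, and deliver about 300 µL. Even then, plan to lose 50–60%. Your 18 fruits would leave only seven to nine, so for ten survivors inject at least 25 per group, and more to cover those that don't express.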